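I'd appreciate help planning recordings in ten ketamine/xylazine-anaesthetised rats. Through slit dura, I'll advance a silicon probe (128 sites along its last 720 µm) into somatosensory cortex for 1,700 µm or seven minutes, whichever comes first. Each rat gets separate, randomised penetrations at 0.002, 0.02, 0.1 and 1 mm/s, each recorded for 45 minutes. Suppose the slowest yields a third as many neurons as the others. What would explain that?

I'll go through what each step does to the cortex besides its intended job. The slit dura exposes the surface to drying, and the silicon shank drags on tissue and rubs against it with each pulsation. Could a slow insertion worsen either enough to lose two thirds of the neurons? A few extra minutes is small beside a 45-minute recording, provided the surface stays moist, and slow advance should generally let tissue relax around the shank. Anaesthetic drift and damage from earlier penetrations are spread across speeds by randomisation.

Then there is the seven-minute limit, which also sets depth. At 0.02, 0.1 and 1 mm/s, the probe reaches 1,700 µm in 85, 17 and 1.7 seconds. At 0.002 mm/s it would need 850 seconds, so it is stopped at 420 seconds, only 840 µm in. Its sites then span about 120 to 840 µm, or shallower with dimpling, while the others span 980 to 1,700 µm. Those ranges do not overlap. The slowest condition samples roughly layers 1 to 4, and the others mainly layers 5 and 6.

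The anaesthetic makes this matter more. Under ketamine/xylazine, superficial neurons fire sparsely, and many give too few spikes to sort, while layer 1 has few cell bodies to begin with. Deep neurons, particularly the large layer 5 pyramids, fire more during up states and give larger spikes. That could readily produce a threefold difference.

I would therefore attribute the low yield mainly to the slow probe stopping in shallower, quieter layers, and would not read it as harm from slow insertion. Drop the time limit and allow the full 14 minutes 10 seconds, or stop every speed at 840 µm. Start recording at the same interval after arrival, and confirm depth from the laminar field potentials or histology.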